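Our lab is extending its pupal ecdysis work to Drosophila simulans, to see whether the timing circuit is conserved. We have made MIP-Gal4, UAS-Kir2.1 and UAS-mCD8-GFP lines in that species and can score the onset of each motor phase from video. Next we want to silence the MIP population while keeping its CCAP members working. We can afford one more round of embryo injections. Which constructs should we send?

The usual choice would be CCAP-Gal80 alone, but a matching promoter may supply too little Gal80 to block your driver. In D. melanogaster, that line leaves MIP-Gal4 partly active in the ecdysis-initiating neurons of abdominal neuromeres 1–4, while Burs-Gal80 and Pburs-Gal80, built from co-expressed genes, suppress it. A similar leak in your flies could cause a delay that resembles a species difference.

First map CCAP, MIP and bursicon by segment in simulans. If the overlap holds, inject Pburs-Gal80 and Burs-Gal80 as well as CCAP-Gal80. The melanogaster ranking comes from qualitative larval staining and may not transfer to new insertions or species.

Test every line against your MIP-Gal4 with the GFP reporter at pupal ecdysis. Keep the one that leaves the critical cells CCAP-positive and GFP-negative without removing GFP from your targets. Check neuromeres 8–9 separately, since bursicon lines will probably miss those cells. Adding CCAP-Gal80 might protect them, but that pairing needs validation.

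Finally, measure pre-ecdysis duration with each line, without Gal80 and in parental controls, and interpret any differences alongside the stains.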